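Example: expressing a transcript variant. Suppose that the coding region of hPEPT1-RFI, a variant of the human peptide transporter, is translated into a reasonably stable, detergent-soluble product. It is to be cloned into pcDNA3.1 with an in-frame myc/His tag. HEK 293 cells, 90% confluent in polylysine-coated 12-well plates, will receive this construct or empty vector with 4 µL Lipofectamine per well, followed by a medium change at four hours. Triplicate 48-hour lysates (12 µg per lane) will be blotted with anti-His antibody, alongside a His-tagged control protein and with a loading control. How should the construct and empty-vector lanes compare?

If I imagine a blank construct lane despite a good His control and even loading, the step I would trace back to is DNA delivery, which neither control reports. Could too few cells take up the plasmid? HEK 293 cells transfect readily, and 4 µL of Lipofectamine, 90% confluence and four hours of exposure are reasonable conditions, with polylysine limiting cell loss. Even a modest transfected fraction should give detectable CMV-driven expression in 12 µg of lysate. Delivery would have to fail almost completely, which is unlikely with an ordinary amount of good DNA.

The controls also cannot show whether this membrane-derived protein is lost during extraction. However, it is taken to be stable and detergent-soluble, so I have little reason to expect that. Gentle warming in sample buffer would limit any aggregation caused by boiling.

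I expect an anti-His band in all three construct lysates, near the variant's predicted mass plus roughly 3 kDa for the tag and linker, with no corresponding band in the empty-vector lanes. Any endogenous anti-His background should appear in both, loading signals should be similar, and the control protein should be positive. This would show that the coding region can be expressed in these cells.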